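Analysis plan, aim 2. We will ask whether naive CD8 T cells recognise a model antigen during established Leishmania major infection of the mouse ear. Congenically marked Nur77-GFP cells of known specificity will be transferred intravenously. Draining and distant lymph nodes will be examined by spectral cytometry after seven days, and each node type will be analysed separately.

Recognition will be judged by full dilution of a division dye, against the same node type in time-matched mice infected with antigen-negative parental Leishmania. In a chronic mouse Toxoplasma infection, day-seven GFP misses recognition by expanded CD8 cells, and non-draining nodes show as much dilution, roughly, as draining ones. Whether naive cells in leishmaniasis behave likewise needs checking. We will therefore first read both signals in a few mice per infection, with antigen-stimulated cultured donors confirming reporter function. GFP will enter the analysis only if it separates the infections on day seven; otherwise dye alone will decide.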